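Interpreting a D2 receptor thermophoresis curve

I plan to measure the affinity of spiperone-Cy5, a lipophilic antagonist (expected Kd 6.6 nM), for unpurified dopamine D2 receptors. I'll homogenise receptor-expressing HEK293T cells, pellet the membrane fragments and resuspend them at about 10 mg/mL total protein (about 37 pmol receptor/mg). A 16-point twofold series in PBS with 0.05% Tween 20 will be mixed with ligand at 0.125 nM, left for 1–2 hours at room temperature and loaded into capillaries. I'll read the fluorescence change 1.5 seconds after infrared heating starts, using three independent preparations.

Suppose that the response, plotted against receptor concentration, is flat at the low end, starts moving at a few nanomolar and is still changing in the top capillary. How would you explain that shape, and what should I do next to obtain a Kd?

Titrating this receptor also titrates membrane. The stock contains about 370 nM receptor, so equal-volume mixing gives 185 nM receptor and 5 mg/mL protein in the top capillary. With a Kd of 6.6 nM, the ligand should be 90% bound by 60 nM and about 97% bound at the top, so the curve should have levelled off.

The continuing change most likely reflects the lipophilic ligand partitioning into membranes, perhaps with viscosity and scattering effects. Specific binding may cause the early movement, but fitting the whole curve would give a misleading Kd, and adding more membrane would not help.

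Repeat the series with excess unlabelled antagonist, such as 10 µM (+)-butaclamol, and with protein-matched receptor-free membranes. Check the capillary scans for adsorption and aggregates, then see whether the receptor-dependent difference saturates. Better still, dilute into receptor-free membranes so that total membrane stays constant, using the lowest amount that permits saturation. Fit that curve and report an apparent Kd, because partitioning lowers the free ligand concentration even after background subtraction.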